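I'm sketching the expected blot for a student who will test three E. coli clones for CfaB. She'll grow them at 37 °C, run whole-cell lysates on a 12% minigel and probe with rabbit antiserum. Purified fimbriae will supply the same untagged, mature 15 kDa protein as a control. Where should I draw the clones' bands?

Your sketch compares a substance on its own with that substance among thousands of others. Such company can change how a molecule behaves during a measurement, producing a difference that is easily blamed on the molecule itself.

For CfaB, the observed effect of lysate is slower migration, so draw the clones a little above the control. Otherwise she may mark three correct clones as failures. The evidence comes from one gel system, and I can't give you a distance.

Also add the lane she should really judge by: purified fimbriae mixed into CfaB-negative lysate before sample buffer goes in. Have her run it from the outset, matching the clones' growth conditions, cell equivalents and approximate band strength, with unspiked negative lysate nearby. Draw the clones level with the spiked band, and leave the negative lane empty at that height.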